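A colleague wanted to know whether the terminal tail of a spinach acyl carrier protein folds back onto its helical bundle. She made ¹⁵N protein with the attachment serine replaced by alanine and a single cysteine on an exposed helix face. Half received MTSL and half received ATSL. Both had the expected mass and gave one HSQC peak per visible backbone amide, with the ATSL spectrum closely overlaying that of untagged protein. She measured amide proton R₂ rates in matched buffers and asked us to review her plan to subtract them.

Such data arise because the unpaired electron of MTSL speeds the relaxation of nearby protons, while diamagnetic ATSL supplies the rates expected without that electron. The difference reports proximity as long as both samples occupy the same conformations.

That condition can fail when the label sits on a flexible phosphopantetheine arm. There, the small change from MTSL to ATSL can restrict the arm and produce two long-lived states, doubling key peaks despite a single mass. The evidence for this is narrow, but it is why arm-labelled samples are best referenced by reducing their own MTSL with ascorbate.

Her protein has no arm, because alanine cannot accept one. Its label occupies an ordinary surface cysteine, and her single, essentially unshifted peaks already satisfy the routine reference check.

She should proceed as planned and calculate Γ₂ = R₂(MTSL) − R₂(ATSL) for each resolved amide. Elevated values in the tail would indicate visits to the labelled face. Any peak bleached entirely should be reported only as a transient approach within roughly 10 Å.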